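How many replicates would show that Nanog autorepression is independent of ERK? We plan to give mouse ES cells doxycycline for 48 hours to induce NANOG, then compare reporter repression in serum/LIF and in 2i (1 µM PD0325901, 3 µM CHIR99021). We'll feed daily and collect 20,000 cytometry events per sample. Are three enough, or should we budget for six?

Before counting replicates, look at what represents "no activity" in your comparison. You have an inhibited condition whose completeness is assumed. A slow response can run on whatever activity remains, and repetition only makes that misleading answer more precise.

Enzymologists meet this with phosphatase mutants that seem dead on artificial substrates but still act on their natural partner, possibly because a long incubation lets a feeble enzyme finish. Rescue by such a mutant could falsely suggest that catalysis is unnecessary.

Your equivalent is 2i. CHIR can restore phosphorylated ERK from roughly eight hours after each feed, despite the PD. Autorepression persists there, probably on that restored activity, whereas it disappears with PD alone. Six replicates could all point to an independence that isn't real.

Spend the extra wells on serum/LIF with 1 µM PD alone as your main test, plus CHIR alone and both drugs, after two passages of adaptation. Not every lab sees the rebound, so blot phosphorylated and total ERK across the 48 hours, with PD and 2i samples on one membrane. Then run at least three biological replicates, each with induced and uninduced cultures in every medium.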